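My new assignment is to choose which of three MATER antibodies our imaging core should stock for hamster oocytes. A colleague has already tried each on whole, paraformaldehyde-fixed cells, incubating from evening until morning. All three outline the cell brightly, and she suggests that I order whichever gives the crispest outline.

Lattice proteins can form a false rim when paraformaldehyde-fixed mouse oocytes sit overnight, whether in primary antibody or in buffer beforehand. Picking the crispest outline could therefore reward an artifact. I will retest all three antibodies on freshly fixed cells, applying primary promptly for one hour at room temperature and mounting that day. Findings differ among labs, and hamsters may behave differently, so I will also delay some cells overnight before the same stain. If their edge-to-interior intensity ratio climbs, I cannot use the old outlines to choose.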